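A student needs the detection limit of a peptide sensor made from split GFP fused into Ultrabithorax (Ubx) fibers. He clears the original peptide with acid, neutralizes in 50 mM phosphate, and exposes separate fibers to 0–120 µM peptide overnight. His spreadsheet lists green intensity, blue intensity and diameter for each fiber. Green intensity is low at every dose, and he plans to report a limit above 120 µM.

**Does the flat curve establish the sensor's limit?**

No. It probably reflects unavailable binding sites. When stripped GFP is neutralized with little salt, the acidic edge of its pocket appears to adhere to positive Ubx, so even abundant peptide cannot enter.

**How should he prepare the next fibers?**

He should include 1.25 M NaCl in the strip (100 mM glycine-HCl, pH 2.0) and in all three refolding washes (100 mM sodium phosphate, pH 8.0). The useful range is 1.0–1.25 M. Half-molar salt leaves the sensor unresponsive, whereas 1.5 M raises the blank and hides binding.

**How does he then obtain the limit?**

He repeats the doses overnight at 25°C in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, and normalizes green intensity to diameter and blue fluorescence, then to untreated fibers. Once 120 µM clearly exceeds the blank, he finds the concentration whose signal lies three blank standard deviations above the blank mean. Rebinding is established only at high peptide concentration, so he needs his own replicates at low doses.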